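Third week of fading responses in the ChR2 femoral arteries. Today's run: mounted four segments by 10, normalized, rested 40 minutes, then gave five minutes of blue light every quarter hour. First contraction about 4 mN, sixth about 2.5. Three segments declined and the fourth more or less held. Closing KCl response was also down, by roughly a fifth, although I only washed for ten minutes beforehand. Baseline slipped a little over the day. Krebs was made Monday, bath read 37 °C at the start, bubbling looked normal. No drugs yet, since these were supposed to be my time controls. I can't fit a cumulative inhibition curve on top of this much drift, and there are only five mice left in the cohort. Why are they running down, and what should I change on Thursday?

The likeliest cause is too much light with too little recovery. Five minutes in every fifteen can desensitize ChR2 and, if the light is bright, cause calcium loading, alkalinization, heating or photodamage. Light responses fell nearly 40% against 20% for KCl, suggesting both opsin and tissue effects, although the short recovery makes that KCl value uncertain. Old Krebs and slipping preload come next.

For Thursday, use one mouse:

- Make fresh Krebs, confirm pH 7.4 when warm and gassed, and replace it every 20 minutes. Check temperature beside the vessel during illumination.
- Rest for 60 minutes, recheck preload, and repeat 60 mM KCl until two responses agree within 10%.
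- Use 20 to 30 seconds of light every 15 minutes, at an intensity giving 30 to 50% of the maximum for that duration. Match illumination across chambers, since the stable segment may have received less.
- Give two segments the short protocol, one the old protocol, and one only first and last short flashes. Wash for 30 minutes before the closing KCl.
- If your inhibitor acts on or upstream of L-type channels, finish by retesting light in 1 µM nifedipine. If contraction survives, dim until it is abolished, since bright light seems to admit enough calcium through ChR2 to mask inhibition.

If only the old protocol fades, light dose is responsible, with preserved KCl indicating desensitization and reduced KCl indicating injury. If everything fades, suspect bath conditions, overstretching or mounting damage.

Drift within 10 to 15% is workable with a paired time control. Otherwise, test one concentration per segment in the remaining four mice, or build the curves on KCl tone.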